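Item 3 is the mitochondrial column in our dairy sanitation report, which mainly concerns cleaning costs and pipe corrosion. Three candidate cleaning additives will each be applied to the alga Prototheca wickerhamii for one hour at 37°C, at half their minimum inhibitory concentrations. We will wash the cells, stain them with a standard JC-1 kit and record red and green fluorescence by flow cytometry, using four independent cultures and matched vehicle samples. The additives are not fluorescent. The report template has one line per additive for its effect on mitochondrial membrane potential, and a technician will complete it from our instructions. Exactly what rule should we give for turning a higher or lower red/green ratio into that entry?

JC-1 turns red where it becomes concentrated enough to aggregate, so the ratio depends on everything governing its delivery to the mitochondria. At 37°C, a monovalent cation accumulates tenfold for about every 60 mV, and this dye crosses two charged membranes in series. A loss of 20 mV at the plasma membrane therefore roughly halves the equilibrium mitochondrial concentration, just as the same loss at the mitochondrion would. Cleaning agents at half their inhibitory concentrations could plausibly cause a shift that large.

Equilibrium is itself doubtful. Prototheca has a resistant wall, and during a typical staining period of 15 to 30 minutes, entry may be the slowest step. An additive that loosens the wall or impairs efflux could then raise the ratio while the mitochondria remain unchanged, or even weaken. Taking a ratio does not cancel this, because aggregation rises nonlinearly with loading. Either direction thus has a credible explanation outside the mitochondria.

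Optical interference matters much less, since the alga lacks chlorophyll and the additives do not fluoresce. Washing removes most free additive, although it cannot undo envelope damage. Four cultures with matched vehicles measure random variation, but would all reproduce a loading bias. An uncoupler control would show that the dye responds, without showing why an additive moved the signal. Resolving that would require separate validation, disproportionate for one column in a report on costs and corrosion.

Instruct the technician to divide each treated ratio by its matched vehicle ratio and calculate the geometric mean and 95% t interval using the four log values. Enter "JC-1 ratio higher" if the interval lies above one, "lower" if below, and otherwise "no clear change", always followed by "effect on mitochondrial membrane potential undetermined". Altered dye loading is an unproven risk, but plausible enough that neither direction justifies a mitochondrial claim.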